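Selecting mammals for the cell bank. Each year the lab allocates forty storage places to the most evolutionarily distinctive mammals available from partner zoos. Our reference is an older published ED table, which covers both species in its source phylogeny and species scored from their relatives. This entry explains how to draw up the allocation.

1. Flag imputed scores and their method, because they are not equivalent to tree-derived ones. Sharing relatives' ED can nearly halve scores, while genus means inflate them.
2. Sample complete dated trees, constraining missing mammals by taxonomy, so that each gets its own branch.
3. Rank by median ED, summing length divided by descendant count along each root-to-tip path, so that all are scored alike.
4. If you cannot recalculate, require independent evidence before accepting or rejecting flagged species, since low scores can hide old lineages.
5. Compare old and new values, because reported biases are inconsistent.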